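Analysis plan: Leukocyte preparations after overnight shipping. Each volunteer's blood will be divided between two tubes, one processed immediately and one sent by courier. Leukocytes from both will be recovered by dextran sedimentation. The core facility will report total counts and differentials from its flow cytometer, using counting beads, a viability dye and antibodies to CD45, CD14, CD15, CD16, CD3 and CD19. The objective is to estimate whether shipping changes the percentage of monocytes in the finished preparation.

The facility's differential will serve directly as the outcome measurement. Differentials on isolated leukocytes become misleading when an analyser identifies cells by peroxidase staining, because neutrophils lose myeloperoxidase during preparation and some fall into the monocyte gate. Here the cells are identified by surface antibodies. Peroxidase content plays no part in their assignment, so that error cannot arise and no replacement differential is needed.

Analysis will proceed in the standard way. Debris, doublets and dead cells will be excluded, and the usual compensation and gating controls will be applied to both arms. Monocytes will be expressed as a percentage of viable CD45-positive cells. For each volunteer, the percentage in the immediately processed preparation will be subtracted from that in the shipped preparation.

We will report the mean paired difference with its 95% confidence interval. Bead-based absolute counts and viability will be secondary outcomes, helping to show whether any rise in monocyte percentage reflects loss of other cells. Conclusions will apply to the finished preparations, since those are the samples being measured.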